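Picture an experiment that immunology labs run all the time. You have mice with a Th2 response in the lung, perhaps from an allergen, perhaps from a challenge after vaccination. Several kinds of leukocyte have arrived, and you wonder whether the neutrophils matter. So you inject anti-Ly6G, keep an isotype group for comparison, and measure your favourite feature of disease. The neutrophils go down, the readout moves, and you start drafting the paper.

What you have earned so far is the sentence "Anti-Ly6G changed the outcome." We trust clone 1A8 because it leaves monocytes alone, but in lungs like these, eosinophils can wear Ly6G too, sometimes most of them, and they can vanish along with your intended target.

How often? The evidence is limited, so stain inflamed lungs that never saw the antibody, with a fluorescence-minus-one tube to catch dim expression.

Above all, count your eosinophils, in cells per lung. Find them as granular, CD11b-positive, Siglec-F-positive, CD11c-low events, and check a cytospin. Please don't gate on Ly6G, or you will discard the vulnerable ones before you begin. Take one minus treated over isotype, multiply by a hundred, and you have the percent lost. Repeat for neutrophils and CD4 cells.

If eosinophils went down, deplete them separately with anti-CCR3, at least as deeply, with neutrophils intact and a matching isotype group. If your readout stays put, your neutrophil story has support. If it moves again, eosinophils might explain everything, and your next experiment is 1A8 in mice that have none.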